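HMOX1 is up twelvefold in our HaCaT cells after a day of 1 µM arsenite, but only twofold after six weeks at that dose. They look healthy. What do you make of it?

That looks like ordinary adaptation. HMOX1 responds sharply to arsenite, then typically subsides as cells build up glutathione and export arsenic faster. Healthy cells with a residual twofold rise fit that well.

Do check that both harvests came equally long after fresh dosing, since HMOX1 induction is transient, and that passage-matched controls haven't drifted upwards. Old arsenite can also oxidise to less potent arsenate.

To settle it, challenge the six-week and matched untreated cells with fresh 1, 5 and 10 µM arsenite, measuring HMOX1, NQO1 and GCLM at 6 and 24 hours. Adapted cells should need more arsenite for the same HMOX1 response. Include your old stock on untreated cells, and replace it if it underperforms.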